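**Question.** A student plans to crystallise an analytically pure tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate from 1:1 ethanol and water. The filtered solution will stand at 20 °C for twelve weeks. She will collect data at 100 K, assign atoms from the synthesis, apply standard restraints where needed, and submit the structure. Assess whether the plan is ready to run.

**Model answer.** Crystallising a leftover reagent is the obvious concern, but the material's purity makes that unlikely.

Purity, however, is established before a lengthy hold. Components left together may react, so an initial analysis increasingly overstates how much of the original is present. Cell culture medium containing keto isoleucine, for instance, can lose the vitamin riboflavin by an unknown process, and so cease to match its recipe. The student's recipe is her synthetic formula. Imposing it twelve weeks later could give a transformation product the parent's name.

Although the evidence is sparse, the aryl CF₃ of such a salt is known to be capable of becoming COOH under these conditions. Restrained, split fluorines can conceal this, so the plan needs an identity check before any disorder modelling.

She should run high-resolution negative electrospray spectra of the mother liquor, washed crystals and retained solid, seeking a 23.998 Da loss. She should also inspect a map calculated without the fluorines. A planar carbon with two neighbours near 1.21 and 1.31 Å signals the acid. In that event she should refine unrestrained oxygens, recheck the charge balance and submit the corrected formula.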